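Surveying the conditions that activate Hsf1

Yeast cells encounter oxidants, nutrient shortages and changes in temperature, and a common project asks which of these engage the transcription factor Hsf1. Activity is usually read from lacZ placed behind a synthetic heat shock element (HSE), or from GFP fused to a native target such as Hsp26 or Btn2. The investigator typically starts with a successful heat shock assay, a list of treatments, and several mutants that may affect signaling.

Test both a synthetic and a native reporter against every treatment before relying on either. Strong heat induction can conceal complementary weaknesses: the synthetic construct may be sensitive to peroxide but nearly silent during glucose starvation, with the native fusions reversing that pattern. Making one the screen and the other the compulsory confirmation can then eliminate both findings.

Using wild-type cultures between OD600 0.2 and 0.8, vary the severity and length of each exposure. Express lacZ activity per milligram of protein and GFP relative to actin. Fill in a reporter-by-stress table with the ratio of treated to mock signal. Any reproducible increase identifies a candidate response and a reporter suited to following it. If nothing rises, conclude only that activation went undetected.

Next, disable the HSEs in the responsive promoter to test whether Hsf1 is responsible. Examine mutants with that stress's reporter, including another inducing stress as a functional control. Heat will not always serve, since some deletions impair the heat response selectively.

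Support for these particular weaknesses is limited and inconsistent between laboratories, so let your own table govern the choice.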